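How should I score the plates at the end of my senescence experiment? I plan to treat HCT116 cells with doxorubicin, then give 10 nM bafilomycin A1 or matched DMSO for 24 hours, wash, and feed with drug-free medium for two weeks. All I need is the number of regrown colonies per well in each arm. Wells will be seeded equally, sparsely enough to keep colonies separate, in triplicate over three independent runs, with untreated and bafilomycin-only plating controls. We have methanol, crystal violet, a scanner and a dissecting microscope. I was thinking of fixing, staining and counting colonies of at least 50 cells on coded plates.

Crystal violet marks attached cellular material, and a count under the microscope records clusters that have reached 50 cells. The quantity wanted is regrown colonies per well. The two agree if each cluster reflects sustained division, if clusters remain distinct, and if both arms are judged alike.

Arrested cells are the obvious threat to the first condition, since doxorubicin leaves enlarged, flattened cells that stain well without dividing. They would inflate a measurement of stained area or eluted dye. They do not satisfy a threshold based on cell number, however, and the dissecting microscope can distinguish a few giant cells from a dense patch of small ones. Fifty cells represent about six doublings from one founder, and sparse seeding makes a chance gathering of that many arrested cells implausible. Two weeks gives HCT116 room for those divisions even after a considerable lag.

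Merging would cause undercounting, but the seeding density has been chosen to prevent it. Equal seeding makes the wells comparable, and coding keeps expectation out of borderline calls. Bafilomycin might reduce colony formation regardless of doxorubicin, which the bafilomycin-only and untreated controls will reveal. Its solvent is matched, and it is washed out before the growth period. Triplicate wells capture plating scatter, while the three independent runs provide the replication for comparing arms.

A colony cannot show whether its founder escaped senescence or never entered it. That gap would matter for a claim about the origin of regrowth, but the stated endpoint is only how many colonies appear. Every step between the stained plate and that number is supported by the design, so senescence markers or lineage tracking would add work without improving the count.

The proposed scoring should be used as it stands: fix in methanol, stain with crystal violet, and count colonies of at least 50 cells on coded plates, reporting colonies per well for each arm.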